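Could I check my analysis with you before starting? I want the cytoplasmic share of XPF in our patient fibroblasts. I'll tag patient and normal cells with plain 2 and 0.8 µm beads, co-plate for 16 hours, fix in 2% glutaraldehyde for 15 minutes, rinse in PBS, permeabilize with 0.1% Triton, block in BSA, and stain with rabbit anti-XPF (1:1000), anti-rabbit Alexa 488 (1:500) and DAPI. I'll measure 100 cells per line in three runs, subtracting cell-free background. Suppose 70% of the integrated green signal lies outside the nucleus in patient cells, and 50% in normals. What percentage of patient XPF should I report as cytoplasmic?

The obvious reading is that 70% of patient XPF is cytoplasmic, against 50% in normals. But that assumes the green light all comes from XPF, and half seems a lot of cytoplasmic signal for a mainly nuclear repair protein in normal cells.

That makes me look at the fixation. Unquenched 2% glutaraldehyde produces strong autofluorescence in the Alexa 488 channel, and leftover aldehydes can trap antibody. Cell-free subtraction removes neither. Because fibroblast cytoplasm covers a large area, even modest background could dominate the integrated signal. Does co-plating rescue the comparison? It equalizes handling, but if patient cells are larger or simply have less nuclear XPF, the same background gives them a higher cytoplasmic percentage without any relocation.

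I would switch to 4% formaldehyde, include unstained and no-primary controls, and check specificity in XPF-knockout cells. Then subtract cellular background in each compartment and confirm by fractionation and immunoblotting.

So you can't report a cytoplasmic XPF percentage from this protocol, and even the difference between the lines could be an artefact.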